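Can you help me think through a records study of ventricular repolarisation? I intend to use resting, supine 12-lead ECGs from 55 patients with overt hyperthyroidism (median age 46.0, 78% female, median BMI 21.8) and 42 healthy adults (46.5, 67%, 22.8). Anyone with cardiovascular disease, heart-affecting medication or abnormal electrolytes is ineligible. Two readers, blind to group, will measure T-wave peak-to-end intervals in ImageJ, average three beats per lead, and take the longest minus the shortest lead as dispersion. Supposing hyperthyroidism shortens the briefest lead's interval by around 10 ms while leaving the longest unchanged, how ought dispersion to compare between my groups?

Dispersion measured this way is a range: each person's longest peak-to-end interval minus their shortest. Shortening every lead equally would leave it unchanged, whereas lowering the minimum with the maximum fixed widens it by the same amount. For illustration, a control with intervals from 60 to 90 ms has a dispersion of 30 ms, and a patient with intervals from 50 to 90 ms has 40 ms. Reading error tends to inflate any range a little, but averaging three beats limits that, and both groups get the same blinded measurement.

Repolarisation also varies with sex, age and body size, so I would consider whether the makeup of the groups could create or hide such a gap. To do so, a factor must both differ appreciably between groups and strongly affect dispersion. Your median ages are half a year apart, and your median BMIs are one unit apart within the normal range, which is too little to matter. The proportion of women differs by 11 percentage points. Even if the sexes differed in dispersion by a generous 10 ms, that would shift the group comparison by only about 1 ms. Explaining the whole effect would take a sex difference of roughly 90 ms, about as long as the entire peak-to-end interval. These imbalances won't change the answer.

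On your supposition, dispersion should be about 10 ms greater in the hyperthyroid group, with a lower minimum interval and a similar maximum. Individual values will overlap, but if the standard deviation within each group is roughly 10 to 15 ms, your sample sizes give a standard error for the difference of about 2 to 3 ms, so you would very probably detect it. Report the minimum and maximum alongside dispersion, so that readers can see that the widening comes from the briefest lead.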